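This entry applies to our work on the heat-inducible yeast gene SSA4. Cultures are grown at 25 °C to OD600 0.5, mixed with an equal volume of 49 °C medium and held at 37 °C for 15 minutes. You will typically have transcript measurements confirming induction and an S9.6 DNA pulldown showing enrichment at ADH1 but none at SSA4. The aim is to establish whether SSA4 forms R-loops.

Reporting "no R-loops" now could mistake loss during extraction for absence in cells. Freshly induced hybrids are probably unstable, and ADH1 vouches only for its own. Follow up with R-ChIP.

1. Prepare heated and unheated cultures expressing FLAG-RNase H1, which binds hybrids. Treat empty-vector cultures identically, because busy genes precipitate nonspecifically.
2. Fix in the flask, at culture temperature, with 1% formaldehyde for 10 minutes, then add glycine to 0.27 M. This step is decisive because it records binding before handling can erase it.
3. Break the cells, sonicate and set aside 2% so that recovery can be calculated.
4. Capture on anti-FLAG agarose overnight at 4 °C, then wash to lower background.
5. Elute, reverse the crosslinks and purify to obtain amplifiable DNA.
6. Calculate percent input as 2 × 2^(Ct_input − Ct_IP). Do not divide by ADH1, which heat may repress.
7. Accept a heat-dependent increase only above heated empty-vector and intergenic values. Because the readout is indirect and sparsely validated, check whether RNase H1 overexpression weakens any associated phenotype.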